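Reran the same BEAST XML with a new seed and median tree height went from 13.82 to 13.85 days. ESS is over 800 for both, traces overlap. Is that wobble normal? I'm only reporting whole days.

Yes, that's normal. Each seed draws a different finite sample from the posterior, so the medians will differ slightly. Yours differ by 0.03 days, or about 0.2%, and both round to 14 days. With ESS over 800 and overlapping traces, there's no reason to run it again.

Combine the two runs in LogCombiner, removing burn-in from each (10% is usual), and report the combined median with its 95% HPD interval. If you want a summary tree, combine the tree files the same way and pass the result to TreeAnnotator without removing burn-in a second time. In the methods, give the seeds and say that two independent chains converged on the same estimate.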